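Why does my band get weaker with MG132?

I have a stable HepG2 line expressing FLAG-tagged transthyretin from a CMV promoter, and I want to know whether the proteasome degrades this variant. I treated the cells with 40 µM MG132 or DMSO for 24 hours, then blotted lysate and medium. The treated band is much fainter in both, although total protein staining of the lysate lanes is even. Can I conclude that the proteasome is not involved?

**Best answer**

Not yet. Measure the transgene mRNA first, because CMV does not guarantee constant synthesis. Long, high-dose MG132 treatment can lower the transcript enough that protein falls severalfold in both cells and medium.

At steady state, cellular protein is roughly P = t × m / (d + s), where m is mRNA abundance and t, d and s are the rate constants for translation, degradation and secretion. If most of your transthyretin is secreted, blocking degradation gains you little, and a fall in m easily outweighs it.

1. Pilot 1–10 µM for 2–8 hours against matched DMSO. Choose the mildest treatment that accumulates polyubiquitin while preserving viability and transgene mRNA. If the secreted band is faint, concentrate the medium before considering longer exposure.
2. Run RT-qPCR on every condition you blot, including your original one. Use DNase and controls without reverse transcriptase, since the integrated construct also amplifies. Calculate fold change as 2^(−ΔΔCt), and confirm that reference genes hold steady at equal RNA input.
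3. Quantify protein in lysate, medium and insoluble pellet, because it may have moved into aggregates.
4. Compare the protein and mRNA fold changes. If both fall, your blot neither establishes nor excludes proteasomal degradation. Measure turnover with a short chase.
5. Test an unrelated reporter in the same vector. If its mRNA falls too, suspect a promoter-level or global effect. Before blaming NF-κB, examine IκBα and nuclear p65, since NF-κB mRNA does not report activity.
6. Repeat with epoxomicin, which is more selective. Slower protein loss with both inhibitors in viable cells supports proteasomal degradation.

These are precautions rather than a validated fix. Evidence for the reversal is narrow, its mechanism is unknown, and toxicity may contribute. MG132 even raises CMV-driven expression in some systems, so let your qPCR tell you the direction.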